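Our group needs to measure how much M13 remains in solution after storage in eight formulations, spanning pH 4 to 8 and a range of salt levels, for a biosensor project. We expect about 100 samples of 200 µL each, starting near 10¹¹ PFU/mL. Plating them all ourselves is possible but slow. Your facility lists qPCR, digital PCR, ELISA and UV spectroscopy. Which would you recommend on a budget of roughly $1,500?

I'd recommend qPCR. It covers several logs of loss, needs only a few microliters, and 100 samples in duplicate fit on three 96-well plates with standards. That should be feasible within $1,500 if you prepare the dilutions, though confirm the quote first.

Spin samples briefly to remove precipitate, then dilute the supernatant 1:1,000 in a common buffer using low-binding tubes, which evens out pH and salt. Heat at 95 °C for about 15 minutes to release the DNA. Make standards from your starting stock, and include a time-zero sample for each formulation. To exclude DNA from broken particles, treat with DNase after diluting and stop it with EDTA before heating.

qPCR counts genomes, so also plate the starting and final samples from each formulation to check infectivity. If the results diverge and infectivity matters, spot titers are a quick way to cover the rest.

Digital PCR is better for differences below about twofold, but usually costs more, so save it for finalists. ELISA against your sensor's target is the better choice if retained binding is what matters. UV is poorly suited because your starting concentration is already near its practical lower limit.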